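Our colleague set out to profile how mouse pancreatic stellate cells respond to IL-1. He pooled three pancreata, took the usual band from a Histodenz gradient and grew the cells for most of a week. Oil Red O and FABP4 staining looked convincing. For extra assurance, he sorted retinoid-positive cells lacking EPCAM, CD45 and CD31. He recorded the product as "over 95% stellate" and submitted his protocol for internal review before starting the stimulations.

He should count mesothelial cells directly and, if they are appreciable, add positive selection for SCA1 to his sort. None of his three exclusion markers can be relied on to remove mesothelium, which comes off the pancreatic surface, expresses Fabp4 and apparently often falls within the retinoid gate. As many as one cell in three might be mesothelial, and its IL-1 response would be credited to stellate cells. Support for that proportion is limited, so his own cultures must settle it.

At the age planned for stimulation, he should co-stain for mesothelial GPM6A and fibroblast SCA1, dividing each count by total nucleated cells. He should also compare Msln and Upk1b with Dpt and Ly6a by qPCR.

The revised gate would keep his existing criteria and require F4/80-negative, SCA1-positive cells. On retesting, he should see much less Msln and Upk1b with Dpt preserved. No threshold has been validated, but he could begin by requiring at least 90% SCA1 staining and below 5% GPM6A. An unsorted culture would show whether sorting raises Acta2.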